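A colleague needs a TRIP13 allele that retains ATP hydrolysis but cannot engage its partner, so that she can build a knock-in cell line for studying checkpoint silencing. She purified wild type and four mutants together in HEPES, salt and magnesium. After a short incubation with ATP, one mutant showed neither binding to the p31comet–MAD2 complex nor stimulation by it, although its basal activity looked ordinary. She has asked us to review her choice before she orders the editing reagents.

Most people would order the reagents, since two assays agree. However, both used one preparation, made without nucleotide. That history can make an AAA-ATPase mutant appear unable to bind, and a short ATP incubation cannot be trusted to reverse it. Her cell line might retain the very interaction it was built to remove.

She should first split the expression cells for wild type and all four mutants before lysis. One half gets no added nucleotide, while the other gets 1 mM ADP in every buffer, including size exclusion, with everything else identical. She should record yields, quantify by Bradford and equalise final ADP across assays. She can then repeat basal, stimulated and binding measurements on independent preparations, comparing each mutant with wild type purified the same way.

The best candidate lacks binding and keeps normal basal activity in both conditions. Binding in either shows that the mutant can bind, and ADP purification may also expose abnormal basal activity. The evidence for this effect comes from one enzyme, so she can begin by piloting wild type and her favourite.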